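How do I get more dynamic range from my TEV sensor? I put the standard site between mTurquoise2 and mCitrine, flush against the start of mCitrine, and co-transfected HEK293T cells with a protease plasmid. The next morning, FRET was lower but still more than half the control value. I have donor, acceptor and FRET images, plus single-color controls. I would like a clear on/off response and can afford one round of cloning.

Most people would first add more protease plasmid, then edit the site using an in vitro specificity table. Neither addresses the likely obstacle, which is folded mCitrine crowding the site. Such a reporter can stay mostly uncut overnight even at high protease doses. Spend your cloning round on a spacer, and work in this order.

First, use your single-color controls to remove bleed-through and direct acceptor excitation, and obtain the efficiency E for each cell. Divide E with protease by E without it to get R. Full cleavage takes R close to zero, so yours suggests that less than half is cut.

Second, run a protease dose series. A continuing decline in R with broad variation among cells means cleavage is still incomplete. Any further slowing will then show in the endpoint, because a site cut at relative rate f leaves R^f under first-order kinetics. In particular, avoid putting methionine at P1′, just after the cut. Although it works in a tube, f may be only about 0.1, leaving your sensor almost indistinguishable from the control.

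Third, retain the P1′ glycine and place a charged stretch of roughly ten residues, for example a FLAG tag, between the site and mCitrine. This can remove nearly all the residual FRET using several times less protease plasmid. Test both versions at an identical dose below saturation, where differences remain visible.

Fourth, check the calibrated donor-to-acceptor ratio. If it climbs toward two, about half the acceptor is missing, and a proteasome inhibitor can test for degradation. The spacer may prevent this loss as well.

You are finished when a modest dose gives uniformly low R, close to zero, with a ratio near one. These expectations rest on limited HeLa work that does not distinguish charge from distance, so confirm them with the dose series in your cells.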